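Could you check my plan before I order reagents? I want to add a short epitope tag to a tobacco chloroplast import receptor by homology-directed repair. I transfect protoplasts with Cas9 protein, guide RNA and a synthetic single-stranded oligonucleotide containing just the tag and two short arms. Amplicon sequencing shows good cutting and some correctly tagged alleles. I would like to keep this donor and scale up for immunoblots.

A hasty redesign would add a promoter that has nothing to do here. Promoter placement matters for long, Agrobacterium-delivered donors, where U6 is meant to open a duplex and should be tried at both ends before being dismissed. Your donor is a single-stranded oligonucleotide, so there is no donor duplex to open. Keep it and scale up as planned. Include a no-donor control, amplify the locus with primers outside the arms, and confirm that both junctions preserve the reading frame. Then blot the tagged and control samples side by side.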